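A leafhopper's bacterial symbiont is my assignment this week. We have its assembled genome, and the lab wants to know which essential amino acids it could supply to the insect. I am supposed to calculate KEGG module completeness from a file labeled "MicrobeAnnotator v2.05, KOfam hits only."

That label offers false comfort, because MicrobeAnnotator accepts even hopeless matches to profiles without bit score thresholds, inflating completeness. Before calculating anything, I will look up those KOs in our release's metadata and discard them, restoring only hits that reach the lowest score among the profile's source sequences.

Symbiont proteins also diverge enough to miss real thresholds. For each unannotated protein, I will gather raw hits scoring at least half the threshold with e-values at most 1e-5, and assign a KO only if they all agree. These remain predictions, so decisive ones get an alignment check.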